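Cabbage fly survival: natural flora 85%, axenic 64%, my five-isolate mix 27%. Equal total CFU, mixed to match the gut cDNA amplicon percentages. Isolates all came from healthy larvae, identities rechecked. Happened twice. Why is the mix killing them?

My best bet is that the mix overdoses an isolate that is harmless at its natural abundance. cDNA percentages reflect ribosome content and amplification bias as well as cell numbers, so matching them with CFU can oversupply the dominant member or favour an active minority. Survival below the axenic level suggests real harm, beyond a missing benefit.

- One isolate may be too abundant. Rebuild the same five at the same total CFU using DNA amplicon percentages from healthy guts, colony counts, or DNA qPCR corrected for 16S copy number. How RNA and DNA profiles differ varies between hosts, so compare both from the same guts and check that the new ratios restore survival.
- The five may lack a competitor that normally restrains one of them. Overgrowth would then occur even from a low dose, and adding natural flora should improve survival.
- The cultures may carry over toxic products or spoil the food, particularly if one is pectolytic. Wash cells twice in PBS, and inspect inoculated diet without larvae.

Test the rebuilt mix first. If it still kills, test each isolate alone at its dose in the mix, all five leave-one-out mixes, and the full mix at tenfold and hundredfold dilutions. In both rounds, include your original three treatments, mix plus natural flora, and filtered spent medium, with at least three containers each. Plate larvae just before deaths usually begin to see what has taken over.

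If omitting one isolate restores survival, try reducing it before replacing it. If none kills alone, test pairs. Meanwhile, gut homogenate remains your dependable way to recolonise larvae.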